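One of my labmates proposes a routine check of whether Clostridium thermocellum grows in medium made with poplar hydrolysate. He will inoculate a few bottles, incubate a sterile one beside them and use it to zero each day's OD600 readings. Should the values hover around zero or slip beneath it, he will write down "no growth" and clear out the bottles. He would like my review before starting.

Zeroing on sterile medium assumes that its color matches the culture's. C. thermocellum can lighten poplar hydrolysate enough to read negative, as below-blank readings and noticed fading indicate, though color went unmeasured. Growth can thus be hidden.

He should keep that blank for obvious growth and compare culture and blank supernatants against water for flat traces. For paler supernatants or negative traces, he should try the untested but straightforward correction of whole-sample OD600 minus own-supernatant OD600, read promptly without air exposure, from time zero, blank included. He should keep any bottle whose difference rises and confirm growth by counting cells.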